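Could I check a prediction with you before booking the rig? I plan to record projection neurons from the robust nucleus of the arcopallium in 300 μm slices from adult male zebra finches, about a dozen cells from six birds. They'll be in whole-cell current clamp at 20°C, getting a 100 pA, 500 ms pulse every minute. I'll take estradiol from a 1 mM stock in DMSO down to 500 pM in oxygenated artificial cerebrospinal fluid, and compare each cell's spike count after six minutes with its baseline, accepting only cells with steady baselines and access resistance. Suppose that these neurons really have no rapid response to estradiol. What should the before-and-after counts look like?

My first thought is whether the solvent could change firing and pass for a hormone effect. Going from 1 mM to 500 pM is a two-million-fold dilution, which leaves 0.00005% DMSO, or about 7 μM. Solvent effects on excitability generally become a concern at tenths of a percent, thousands of times higher, so I can dismiss that here.

Next I wonder about drift, since whole-cell dialysis can alter excitability and a before-and-after comparison cannot separate time from treatment. To mislead, drift would have to move most cells in the same direction by more than their usual pulse-to-pulse variation. With steady baselines, stable access and only six minutes of exposure, I think that is unlikely, though a few vehicle-only recordings would measure it. A half-second pulse each minute also leaves ample time to recover from adaptation, even at 20°C.

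So if these neurons have no rapid response, I expect the counts at six minutes to be essentially the same as baseline. Cells may differ considerably from one another, but each should stay within roughly a spike or two of its own starting count, some up and some down, with the mean paired change near zero. I would book the rig.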